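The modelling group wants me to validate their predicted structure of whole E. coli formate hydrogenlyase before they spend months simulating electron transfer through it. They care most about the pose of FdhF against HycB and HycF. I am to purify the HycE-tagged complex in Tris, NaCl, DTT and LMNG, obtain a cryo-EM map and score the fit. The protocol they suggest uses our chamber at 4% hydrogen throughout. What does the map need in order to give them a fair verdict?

It needs FdhF in it, and the suggested protocol removes essentially all of that subunit. The complex is reduced under hydrogen and probably holds FdhF more loosely. If I scored the model against that map, I might reject a correct pose for lack of density. Strong hydrogen uptake would not alert me, since it carries on without FdhF.

Air purification retains enough to resolve the contacts they care about. I will keep the same buffer, take the earlier of the two main gel-filtration peaks, and require a co-eluting 80 kDa band, confirmed by mass spectrometry. Then I will score the pose against particles bearing FdhF, since only some will have it.

The air sample has its own limits. Uptake falls about 20-fold, some complexes shed HycC and HycD, and the [NiFe] site and proximal cluster are impaired. I must not mark the prediction down for disagreeing in those places.

I will test the FdhF pose on air-purified material, tell the modellers that the verdict concerns the air-exposed complex, and use an anaerobic preparation to judge the active site.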